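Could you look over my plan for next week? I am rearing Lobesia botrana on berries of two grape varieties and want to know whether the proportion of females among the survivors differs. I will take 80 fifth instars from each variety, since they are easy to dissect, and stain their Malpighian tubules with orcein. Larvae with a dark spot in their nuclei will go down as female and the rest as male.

Sex these larvae by their gonads, looking for testes or ovaries as you remove the tubules. Your spot is sex chromatin, formed by copies of the W chromosome, and its visibility changes with age. In L. botrana females it is clear in third instars, tiny or absent in the highly polyploid nuclei of fifth instars, and fragmented in adults. Even perfect staining could therefore leave females in your male column. If survival to the third instar answers your question, stain then, alongside known females. Otherwise, leave any spotless larva undetermined unless you have identified its gonads.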